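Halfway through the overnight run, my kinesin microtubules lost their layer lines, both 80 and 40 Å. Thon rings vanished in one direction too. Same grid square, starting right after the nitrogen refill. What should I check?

Your best bet is vibration or drift set off by the refill. Thon rings lost in one direction point to motion during the exposure, and the abrupt onset within one square argues against the sample. Pause the run, take a test movie on carbon, and compare its motion trajectory with those from just before and after the fill.

- Vibration is likeliest if the problem has lasted for hours. Trajectories may be erratic or deceptively normal, because the blur is within each frame. Look for bubbling nitrogen, ice in the dewar, overfilling, or a fill line or cable touching the column or holder. Free any contact and let the boiling settle. An iced dewar may need warming and drying.
- Thermal drift gives long, smooth trajectories in a consistent direction and usually eases within 30 to 60 minutes. If it hasn't, check the temperature logs and whether the fill completed. Resume below roughly 1 to 2 Å per second.
- A loose grid or cracked film gives jumps or persistent movement. Try a distant, intact square. If that's fine, abandon the original one. Otherwise, reseat the grid and check its clip ring.

For quick confirmation, compare microtubules running in different directions. Those parallel to the motion should lose their layer lines, while perpendicular ones keep them. Wiping out 80 Å takes tens of ångströms of blur, so the contrast should be obvious.

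If it persists, image a cross-grating. The same directional loss there means it's the microscope, so give the facility manager or engineer the fill log and a few before and after movies.

Keep everything from before the refill, and try realigning the later movies before discarding them, with finer fractions if you recorded EER. Drift is sometimes recoverable, but blur within frames isn't. For the next run, fill just before starting, add a 20 to 30 minute pause after refills, and turn on a drift check before exposures.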